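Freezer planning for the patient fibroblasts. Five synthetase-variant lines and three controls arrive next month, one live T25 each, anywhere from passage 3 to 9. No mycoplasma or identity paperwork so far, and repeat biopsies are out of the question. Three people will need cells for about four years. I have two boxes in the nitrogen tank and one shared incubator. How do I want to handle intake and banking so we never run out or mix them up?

Bank each line in two tiers, about 5 master and 14 working vials at 500,000 cells each, which fits two 81-place boxes. Refill working stocks from masters, and keep two masters per line in another building.

On arrival, quarantine in filter-cap flasks in a dedicated container, antibiotic-free, and test for mycoplasma immediately and before banking. Freeze two insurance vials at the first split, and save pellets for STR profiling and confirming each variant.

Handle one line at a time with its own medium bottle, use printed cryolabels, and log every withdrawal. Test-thaw each bank before ending the culture.

Compare lines at similar passages, ideally below 15. The passage 9 lines will run short first, so request earlier vials now and, if consent allows, make hTERT-immortalised backups.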